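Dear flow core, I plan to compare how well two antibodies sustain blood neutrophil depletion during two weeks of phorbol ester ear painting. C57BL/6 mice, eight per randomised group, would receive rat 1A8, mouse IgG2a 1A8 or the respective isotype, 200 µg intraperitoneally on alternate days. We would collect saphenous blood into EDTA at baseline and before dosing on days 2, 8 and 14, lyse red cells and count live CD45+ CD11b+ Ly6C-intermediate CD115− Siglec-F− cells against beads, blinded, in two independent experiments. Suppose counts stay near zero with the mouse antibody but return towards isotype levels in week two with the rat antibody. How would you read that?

The first question is whether near-zero counts could mean that neutrophils are hidden from the stain. Injected 1A8 occupies Ly6G and can block its detection, but this gate does not use Ly6G, so coated cells should still be counted. Newly released neutrophils with little surface Ly6G should also be captured. Counting against beads avoids the distortion that changes in other leukocytes would introduce into percentages.

The apparent rebound could instead reflect other cells entering the gate. Monocytes can lose surface CD115 during handling or inflammation, and some are Ly6C-intermediate. However, the mouse antibody group receives the same painting and processing, so its nearly empty gate argues against substantial contamination. Phorbol ester also stimulates neutrophil production, but each antibody has its own painted isotype group, and sampling before dosing tests both at the same interval after injection.

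The antibodies do differ in both foreignness and Fc function. Mice can raise antibodies against rat IgG in roughly a week, accelerating its clearance or blocking its action, which fits the timing. Mouse IgG2a also engages activating mouse Fc receptors more effectively, so it may keep pace better with rising marrow output. These counts cannot separate the two explanations, but either would be a real property of the reagents being compared. Likewise, neutrophils could persist in the ear or marrow without undermining a conclusion confined to blood.

The plan can go ahead as written. The result would show, with good confidence, that mouse IgG2a 1A8 sustains blood neutrophil depletion at the sampled times through day 14, whereas rat 1A8 is liable to lose its effect in week two under this regimen. An anti-rat response is a likely but unproven explanation, and the risk of a staining artefact appears low.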